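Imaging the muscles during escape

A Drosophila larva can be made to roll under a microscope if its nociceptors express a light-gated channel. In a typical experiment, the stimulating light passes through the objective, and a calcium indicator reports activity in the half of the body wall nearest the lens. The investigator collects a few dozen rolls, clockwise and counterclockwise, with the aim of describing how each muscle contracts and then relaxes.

Choose the trigger according to the phase you need. Larvae roll toward the side receiving nociceptive input, so about 80% of these recordings will show the facing muscles contracting into the C-bend, even with balanced rotation directions. This suits recruitment timing. For relaxation, allow about six rolls per usable recording, or activate the downstream Goro command neurons, which can give both views. Stronger activation of the nearer nociceptors is the likely but unproven cause, and the proportion may vary between preparations. Count your contracting and relaxing views, and analyze them separately.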